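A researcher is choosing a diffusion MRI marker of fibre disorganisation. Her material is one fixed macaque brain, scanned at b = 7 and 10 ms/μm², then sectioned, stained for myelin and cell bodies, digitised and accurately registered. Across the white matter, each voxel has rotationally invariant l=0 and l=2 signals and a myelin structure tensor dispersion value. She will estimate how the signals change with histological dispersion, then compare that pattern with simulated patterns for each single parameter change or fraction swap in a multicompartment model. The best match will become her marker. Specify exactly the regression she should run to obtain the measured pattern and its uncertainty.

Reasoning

What must the measured pattern represent? Each simulation changes one parameter, or swaps one pair of fractions, while everything else stays fixed. Her slopes need to mean the same thing.

Would regressing each signal on dispersion alone achieve that? I doubt it. Coherent tracts and disorganised regions can also differ in myelin content and cell density. Those differences would enter the dispersion slope and could make a fraction swap match best. Pure orientation dispersion should lower l=0 not at all, while reducing l=2. Accompanying density changes can move both.

Are other problems larger? Registration is accurate, so mismatch should be small. Fixation changes diffusivities, but the simulations can use a baseline fitted to this brain. Histology sees only dispersion within the section plane, which I expect mainly to weaken the slopes. Tissue composition worries me more, and her two stains let her measure it.

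I would therefore extract myelin and cell body stained area fractions for every white matter voxel. The response matrix Y has four columns, holding l=0 and l=2 at each b value, normalised as in the simulations. The design matrix X holds an intercept and standardised dispersion, myelin fraction and cell body fraction. She should fit Y = XB + E by least squares, with all predictors entered together.

How uncertain is the result? With independent voxels, its covariance would be the four by four residual covariance multiplied by the dispersion diagonal entry of the inverse of XᵀX. Neighbouring voxels are correlated, so she should instead bootstrap spatial blocks, refitting all four signals together. That describes uncertainty within this brain only.

I am fairly confident that this adjustment is needed. Her measured pattern should be the four dispersion coefficients, adjusted for both stain fractions, and matched to the simulations using their full bootstrap covariance.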